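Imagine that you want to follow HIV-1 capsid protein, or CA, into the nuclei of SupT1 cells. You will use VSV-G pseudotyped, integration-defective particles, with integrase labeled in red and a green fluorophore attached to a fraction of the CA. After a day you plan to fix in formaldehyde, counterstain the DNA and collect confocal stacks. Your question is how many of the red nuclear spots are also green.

Now, some of you will hear "SupT1" and reach for PF74 and methanol. Remember what those treatments are for. When we detect nuclear CA in these cells with an antibody, the antibody has trouble getting to its target. It takes the drug before fixation and the solvent afterward to give efficient staining, and without them we could call a complex uncoated while it still holds CA.

But where does the green light come from in this experiment? The fluorophore is already on the protein. Nothing has to diffuse in and bind, so whatever keeps antibodies away has no bearing on your signal. Neither treatment is needed. Indeed, PF74 can open capsids and move complexes, so you would be disturbing your specimen for no benefit.

So do the ordinary thing. Fix the cells, take your stacks and find the red nuclear spots in three dimensions. Measure green at each one, set the threshold using particles that lack the green label, and report the fraction that carry labeled CA.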